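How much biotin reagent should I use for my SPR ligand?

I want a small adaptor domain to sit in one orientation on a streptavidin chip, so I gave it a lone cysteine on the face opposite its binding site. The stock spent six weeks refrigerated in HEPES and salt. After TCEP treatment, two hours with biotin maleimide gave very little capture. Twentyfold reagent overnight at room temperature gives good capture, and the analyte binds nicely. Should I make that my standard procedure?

The telling detail is that two hours was not enough. An exposed, free thiol reacts with maleimide well within that time. Yours may be locked in a disulfide between two molecules, which can persist despite TCEP. The overnight reaction could then be biotinylating lysines, giving a surface that binds analyte but has mixed orientations.

Before using more reagent, run nonreducing SDS-PAGE on three samples: untreated, TCEP-treated, and incubated with 10 mM DTT for half an hour at room temperature. Look for material at twice the monomer mass. Resistance to TCEP is not a general rule, so let those lanes choose your reductant, and vary the dose or time until essentially only monomer remains.

Reduce the batch that way, remove all the DTT, and add five equivalents of biotin maleimide straight away. Allow two hours at room temperature near pH 7.4, then remove free reagent. A cysteine-free version should show almost no capture after identical treatment. Finally, digest with trypsin and use tandem MS to confirm biotin on the cysteine alone, allowing for lysine, amino-terminal and hydrolyzed adducts.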